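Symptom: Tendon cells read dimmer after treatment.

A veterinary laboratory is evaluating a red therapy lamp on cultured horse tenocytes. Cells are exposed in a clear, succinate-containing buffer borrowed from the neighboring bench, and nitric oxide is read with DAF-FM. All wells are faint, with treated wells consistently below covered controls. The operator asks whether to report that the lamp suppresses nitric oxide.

Suspect the fuel first. Red light can lower this signal with succinate, leave it unchanged without substrate and raise it with pyruvate, so covered controls alone cannot establish general suppression.

Keep the lamp settings. Run Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate, with 8 mM succinate and with neither, each with covered controls on the same plate. Report raw fluorescence and 100 × (treated − control)/control for each buffer. Make pyruvate your default, and name the fuel in any conclusion. This pattern comes from one retinal line, so your plate must establish whether tenocytes share it.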